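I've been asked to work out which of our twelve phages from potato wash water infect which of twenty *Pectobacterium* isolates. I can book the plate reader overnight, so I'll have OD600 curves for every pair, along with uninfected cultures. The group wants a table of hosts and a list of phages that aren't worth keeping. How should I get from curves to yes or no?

Each curve is the running balance between growth and lysis, so a phage shows up only once it pulls the density below the control's. The conventional virulence index stops counting when that control reaches stationary phase. Certain *Pseudomonas aeruginosa* jumbo phages lyse after this and look almost inactive. That isn't established for *Pectobacterium*, so I should check before throwing anything away.

I'll record triplicate 24-hour curves at about 0.1 phage per cell. For each pair, I'll divide infected area by uninfected area twice, once up to the control's plateau and once over the whole run. A ratio under 0.8 will count as sensitive, which is a working rule of unproven accuracy. Speed gets its own column, holding the first time the cumulative ratio passes below 0.8.

I'll also spot dilutions and look for single plaques, using 0.3% top agar for any jumbo phages, whose plaques can be invisible at 0.5%. Suppression alone doesn't demonstrate multiplication, so hits without plaques stay unconfirmed.

Where the endpoints agree, either will do. If some pairs are repeatedly positive only over the full day, I'll build the table from the 24-hour scores.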